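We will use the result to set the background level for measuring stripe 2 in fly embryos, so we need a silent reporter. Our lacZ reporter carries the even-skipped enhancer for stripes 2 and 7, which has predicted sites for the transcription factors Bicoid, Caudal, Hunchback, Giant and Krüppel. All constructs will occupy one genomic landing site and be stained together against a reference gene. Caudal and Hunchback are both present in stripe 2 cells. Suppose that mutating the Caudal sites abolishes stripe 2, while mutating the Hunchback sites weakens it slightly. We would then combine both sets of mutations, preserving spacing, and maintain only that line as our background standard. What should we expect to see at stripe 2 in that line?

If losing the Caudal sites abolishes the stripe, it is tempting to assume that removing more sites will keep it off. That holds if both proteins simply add activation, so it is worth asking whether their amounts fit that picture.

Stripe 2 lies about 40% of the way along the embryo from the front. Hunchback is near its maximum there, whereas Caudal is low because Bicoid represses its translation. You would thus have a scarce factor appearing indispensable, while an abundant one contributes perhaps a tenth or a fifth of the output. A sharp activation threshold could produce that, but so could Caudal acting mainly to hold a repressor in check.

Hunchback is an obvious candidate, since it represses the even-skipped enhancer for stripes 3 and 7. Suppose nearby Caudal prevents it from repressing yours. Mutating the Caudal sites would release that repression and silence the stripe. Mutating the Hunchback sites would change little, since their repression was already blocked. Mutating both would remove the repressor along with the need for protection, leaving Bicoid to activate and Giant and Krüppel to set the borders. Expression could then approach that of the Hunchback single mutant. If that were 80% of normal, subtracting it as background would erase most of your real signal.

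The technical risks are much smaller. Your shared landing site controls position effects, preserved spacing keeps the remaining sites at their normal distances, and staining together against a reference limits batch variation. None of these controls, however, tells you how the two sets of mutations interact.

I would expect stripe 2 to reappear, at least partly, in the combined mutant. The single mutants cannot prove this, but I think it more likely than silence, so do not make that line your only standard. Use an enhancerless reporter with the same promoter and landing site for background, and keep the single mutants until you have stained the double alongside them.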